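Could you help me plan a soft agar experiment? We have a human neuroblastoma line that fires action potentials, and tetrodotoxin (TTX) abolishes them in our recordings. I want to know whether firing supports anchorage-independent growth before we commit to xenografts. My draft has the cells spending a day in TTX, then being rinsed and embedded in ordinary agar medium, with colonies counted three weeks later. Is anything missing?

Most people would start as you have, by treating the flask and plating rinsed cells. But the block ends at the rinse, and excitable cells can compensate for a silent day by becoming hyperactive on release. Your treated cells could make extra colonies precisely because firing helps them grow. The essential change is to keep them inhibited for all three weeks.

1. Set up vehicle, continuous TTX, and your one-day treatment followed by rinsing. For continuous block, include TTX in the agar and every feed. Start at 1 µM and confirm that it silences your line.
2. Run the same arms on a non-excitable line, which should not respond.
3. Score colonies, since short-term viability may stay flat.
4. In parallel cultures, measure the activity marker phospho-CREB before treatment, during block and at several times after rinsing. Follow up any overshoot with patch clamp or calcium imaging.
5. For xenografts, TTX is too toxic to give systemically. Express the ligand-gated chloride channel PSAM4-GlyR with luciferase, and verify that its ligand, uPSEM817, suppresses firing, which depends on the cells' chloride gradient.
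6. Pilot cells with and without the channel, each with ligand or vehicle, to estimate the effect size. A starting regimen is 0.3 mg/kg intraperitoneally, five days a week. Test ligand withdrawal and shorten the gaps if activity overshoots.
7. Dose from day three to study outgrowth, or from injection to include initial establishment.

If verified, sustained inhibition reduces growth and leaves the specificity controls unaffected, conclude that firing supports growth. Extra colonies in the rinsed arm would fit that conclusion.

The evidence for this reversal comes from mouse small-cell lung cancer, where rebound firing is inferred rather than recorded, so your rinsed arm is the check for neuroblastoma. Nobody knows how long the rebound lasts, so resting the cells before embedding is no dependable fix.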